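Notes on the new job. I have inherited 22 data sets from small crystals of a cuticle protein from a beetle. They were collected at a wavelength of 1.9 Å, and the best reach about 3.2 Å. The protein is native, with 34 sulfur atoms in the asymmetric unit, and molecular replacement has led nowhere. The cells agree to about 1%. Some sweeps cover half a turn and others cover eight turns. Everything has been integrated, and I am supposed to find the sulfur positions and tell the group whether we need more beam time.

Sulfur Bijvoet differences are only about 1% of the amplitudes, so leftover scaling errors can hide them however many observations I average. That means the merging program could decide this job. A flat result from AIMLESS would not justify discarding crystals or booking time.

I will first check that the indexing is consistent and give all 22 unmerged sets to phenix.scale_and_merge, with Friedel mates separate. It scales locally and weights the sets to preserve anomalous differences. My shortest sweep has about a sixteenth of the observations of my longest, so I must lower minimum_datafile_fraction from 0.30 to 0.05. Sets with no anomalous correlation of their own stay in.

I would like a half-set anomalous correlation of about 0.6 or more, multiplicity in the hundreds and overall I/σ well above 100. Those guides rest on one protein, so I will compare other merges myself. Then I will run SHELXC, cut where d″/σ falls to about 1.3, and look for a separate high-scoring group in up to 10,000 SHELXD trials. If the signal stays weak, I will request long, low-dose sweeps.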